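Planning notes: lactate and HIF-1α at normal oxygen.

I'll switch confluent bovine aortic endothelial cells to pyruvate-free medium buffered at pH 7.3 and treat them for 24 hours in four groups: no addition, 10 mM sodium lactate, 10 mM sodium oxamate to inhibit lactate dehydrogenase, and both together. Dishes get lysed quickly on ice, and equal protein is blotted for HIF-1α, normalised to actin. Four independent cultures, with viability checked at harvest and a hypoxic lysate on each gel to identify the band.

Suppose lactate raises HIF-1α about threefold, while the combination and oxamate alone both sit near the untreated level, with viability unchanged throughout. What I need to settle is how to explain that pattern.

Let's start with what the oxamate test assumes. It is most familiar from purified enzyme and tumour cells, and it needs lactate and inhibitor to get in and lactate dehydrogenase to be able to run towards pyruvate. Endothelial cells have monocarboxylate transporters and a suitable enzyme, and our high-lactate, pyruvate-free medium favours that exchange.

Could oxamate act simply as another monocarboxylate salt? It adds roughly 20 mOsm to about 300, at fixed pH, which is very unlikely to erase a threefold response. It could also compete for uptake, but it would have to exclude most of the lactate. Oxamate is a weak transporter substrate, we have equimolar lactate, and 24 hours allows equilibration even if entry slows. General suppression of HIF-1α also fits poorly with unchanged basal levels and viability.

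So we can read the pattern as lactate needing lactate dehydrogenase activity to raise HIF-1α. Most likely, its oxidation supplies pyruvate, which restrains the prolyl hydroxylases that mark HIF-1α for destruction, so the protein accumulates despite normal oxygen. The hydroxylase step remains an inference, and the accompanying rise in NADH could contribute. If we want to separate those, pyruvate should restore HIF-1α in the presence of oxamate.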